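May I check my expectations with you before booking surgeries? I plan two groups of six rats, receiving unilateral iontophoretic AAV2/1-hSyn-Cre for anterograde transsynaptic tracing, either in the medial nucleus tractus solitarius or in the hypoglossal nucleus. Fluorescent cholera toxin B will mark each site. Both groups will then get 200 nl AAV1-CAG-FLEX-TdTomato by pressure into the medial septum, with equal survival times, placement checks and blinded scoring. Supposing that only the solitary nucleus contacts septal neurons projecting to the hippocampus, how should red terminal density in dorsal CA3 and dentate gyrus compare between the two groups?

What catches my eye is that the hypoglossal nucleus lies just beneath the solitary nucleus, so could virus spread blur the comparison? Iontophoresis gives small deposits, and although cholera toxin only approximates viral spread, it will let you exclude misplaced ones. Spill from a hypoglossal site into the solitary nucleus would also add label to your controls, shrinking the difference. Then there is the slight Cre-independent expression that FLEX vectors can give. But both groups get the same septal dose and survival time, so that background should be shared and couldn't selectively label the solitary group. Neither changes my expectation.

On your hypothesis, Cre passes from solitary axons into septal neurons and switches on TdTomato, which fills their hippocampal projections. Red terminal density in dorsal CA3 and dentate gyrus should therefore be clearly higher in the solitary group, with little or none in the hypoglossal group. The red septal cell bodies should follow the same pattern, even if transfer labels only a modest number. I'd book the surgeries as planned.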